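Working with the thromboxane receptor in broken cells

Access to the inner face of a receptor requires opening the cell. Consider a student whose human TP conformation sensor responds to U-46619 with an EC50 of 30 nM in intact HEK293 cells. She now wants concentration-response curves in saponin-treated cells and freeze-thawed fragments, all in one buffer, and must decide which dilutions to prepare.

Her dilutions should allow for substantially weaker binding. Although a conformation sensor reports without amplification, the affinity of a prostanoid receptor often depends on the cell being intact. The cause is unknown, and matching buffers does not prevent the loss.

For planning, multiply the cellular EC50 by five to ten for permeabilized cells and by 10 to 30 for membranes. This gives 150 to 300 nM and 300 to 900 nM, respectively. A conventional series ending at 1 µM might therefore reach only half of the membrane maximum, and treating that point as 100% would overstate potency.

Instead, prepare eight half-log dilutions from 0.3 to 1,000 times the cellular EC50, here about 10 nM to 30 µM, if solubility allows. This brackets the original value yet reaches 97% of maximum after a 30-fold shift. Establish each plateau and inspect raw baselines and amplitudes before normalizing, since more agonist may not rescue a flat curve.

These factors rest on limited evidence, and laboratories disagree. Always determine the actual shift with intact cells measured in parallel.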